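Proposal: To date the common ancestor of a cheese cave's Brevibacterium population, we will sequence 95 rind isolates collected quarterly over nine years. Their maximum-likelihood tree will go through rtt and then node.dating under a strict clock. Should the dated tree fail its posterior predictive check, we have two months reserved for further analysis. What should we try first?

Review: Your pipeline makes an estimate in one step and treats it as certain in the next. The second step can then compensate for a mistake, but never repair it. Feeding researchers have the same trouble when they divide the pause after a meal by its size: this sets baseline waiting to zero, so small meals get undue credit.

Your frozen estimate is the root. If it is wrong, branch durations will conflict with substitution counts, and you might spend two months modelling rate variation that doesn't exist. The ancestor's date could be off in either direction.

Suspect the root first. Root-to-tip regression disregards shared ancestry, and in stable populations gaining ten substitutions a year roughly a fifth of truly clock-like datasets can fail after this pipeline, though your risk may differ. Supplying a better rate won't cure that. Keep the strict clock, refit with BactDating, treedater or LSD with root search on, compare the roots and repeat the check. If rooting was responsible, it should now pass. Better still, make that joint fit your primary analysis.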